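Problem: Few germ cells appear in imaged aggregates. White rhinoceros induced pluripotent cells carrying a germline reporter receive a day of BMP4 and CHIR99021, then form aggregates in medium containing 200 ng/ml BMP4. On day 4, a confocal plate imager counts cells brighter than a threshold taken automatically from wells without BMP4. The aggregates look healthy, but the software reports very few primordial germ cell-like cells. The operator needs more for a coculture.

Most people would first raise the BMP4 dose. However, once cells have had BMP4 and a WNT agonist, further BMP4 suppresses induction in some lines. The wells used to set the threshold may contain the most germ cells, whose signal is then discarded as background.

Start by resetting the threshold on undifferentiated cells and reporter-free aggregates. Rescore the saved images, treating the wells without BMP4 as a possible production condition. Then test it directly.

1. Preinduce for 24 hours on fibronectin with 10 ng/ml BMP4, 6 µM CHIR99021 and 10 µM Y-27632. Extra time or activin A can lower induction.

2. Seed 6,000 cells per well in Advanced RPMI 1640 containing 10% knockout serum replacement, nonessential amino acids and GlutaMAX. Supplement with 100 ng/ml SCF, 50 ng/ml EGF, 10 ng/ml LIF, 10 µM Y-27632, 2.5 µM IWR1, 10 µM forskolin and 10 µM bpV(HOpic).

3. Give equally replicated wells 0, 10, 50 or 200 ng/ml BMP4. Be prepared for a response that only falls from zero.

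4. Image on day 4 with the corrected threshold. Choose by both positive fraction and yield, which is that fraction multiplied by live cells per aggregate.

5. If counts stay low, omit additives singly at the best BMP4 dose before increasing anything. Losing IWR1 or forskolin is likely to hurt more than losing bpV.

6. Sort cells from parallel wells and confirm SOX17, TFAP2C, POU5F1 and NANOS3 expression with reduced SOX2. For clones lacking a reporter, collect CD9 and ITGA6 double-positive cells and stain them, since half or more may be other cell types.

Evidence for omitting aggregate BMP4 is thin, so repeat the titration in every clone. Keep BMP4 in the preinduction, because specification still depends on BMP signaling. Correct markers do not establish that the cells can make gametes.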